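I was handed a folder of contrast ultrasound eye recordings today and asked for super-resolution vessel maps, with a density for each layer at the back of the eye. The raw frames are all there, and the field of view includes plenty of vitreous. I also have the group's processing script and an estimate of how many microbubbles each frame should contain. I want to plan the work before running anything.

The brightest peaks in these frames are not all bubbles. Clutter and noise probably outrank weak retinal echoes, so a per-frame detection cap could delete the retina while sparing the choroid, even if I set it above the bubble estimate.

That mechanism is inferred, so my first job is a direct check. If the script has a cap that frames reach, I will run it with and without, leaving everything else alone. Should connected vessels appear against the vitreous, I cannot blame their absence on physiology or the scan.

I must not measure that uncapped picture, because it also admits false detections. For densities, I need to clean first. I will align frames by phase correlation, remove tissue by singular value decomposition, subtract the vitreous intensity's standard deviation everywhere, and split the flow directions by temporal frequency sign. Then I can localize with room to spare under any cap and keep tracks spanning 10 or more consecutive frames.

I want separate layers, an almost blank vitreous and counts that are plausible without being forced.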